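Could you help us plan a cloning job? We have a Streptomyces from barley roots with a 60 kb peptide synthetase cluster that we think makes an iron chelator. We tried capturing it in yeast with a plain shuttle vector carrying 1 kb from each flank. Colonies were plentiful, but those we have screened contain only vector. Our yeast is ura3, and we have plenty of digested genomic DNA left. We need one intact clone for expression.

Keep your long arms and put a complete pADH1-URA3 cassette between them. Your background most likely comes from end joining, which this makes lethal on 5-FOA. Switching to conventional 50 bp hooks inside the cassette would also suppress background, but might capture nothing.

1. Check that both arms fall within one genomic restriction fragment, in their native order and orientation, with the outer genes' promoters included.
2. Join pADH1 to URA3 through a short linker containing a site absent from the rest of the construct. Remove any stuffer by overlap PCR.
3. Assemble left arm, cassette and right arm into a cassette-free backbone, then cut the linker. The recessed arms still recombine, discarding URA3 as the cluster enters.
4. Give spheroplasts 0.1–0.2 µg vector plus 2–4 µg genomic digest. Select for the backbone marker with 1 mg/ml 5-FOA.
5. Test both junctions and an internal site by PCR, and map positives by digestion.

This design has a short track record, so screen whatever grows, however sparse the plates look.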